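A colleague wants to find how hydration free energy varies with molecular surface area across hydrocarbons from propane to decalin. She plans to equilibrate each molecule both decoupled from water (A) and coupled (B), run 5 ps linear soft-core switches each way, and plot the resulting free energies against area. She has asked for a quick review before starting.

Linear switching dissipates avoidable work opening large cavities, which could distort her slope. Negative-smoothness enveloping distribution sampling nearly always dissipates less, although its accuracy edge disappears by 10 ps. She should keep her soft cores and use

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

The end-state means μ and standard deviations σ of U_B−U_A supply E = (1−λ)μ_A + λμ_B and a starting s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). I recommend proceeding with that substitution, adding each molecule's μ_B to its A-to-B free energy before plotting.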